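Trypanosome parasites fed carbon-13 acetate show labelled sterols but apparently unlabelled fatty acids, although similar amounts enter both. The new fatty acids are probably swamped by a large pool, partly scavenged from serum, so that synthesis looks absent.

Under alternating current stimulation of the cerebellum, many thalamic neurons fire at two opposite points in each cycle. A score that averages spike phases cancels one peak against the other, making tightly driven cells look unresponsive. Both measurements lose a response by merging unlike contributions.

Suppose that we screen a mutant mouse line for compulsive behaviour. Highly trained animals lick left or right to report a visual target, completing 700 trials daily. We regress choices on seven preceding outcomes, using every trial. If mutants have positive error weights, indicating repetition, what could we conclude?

We could not yet infer compulsion, because each weight may blend behavioural states. Disengaged mice keep choosing one side. Their trials add bulk, like the fatty acid pool, and oppose any switching, like the second peak. Since experts seldom err otherwise, these trials can even reverse the sign, so mutants might simply disengage more.

Suspect this if the weights barely decay with lag, or repetition grows over consecutive errors. As the primary analysis, assign trials to states with a hidden Markov choice model, identify engagement by steep psychometric curves, and refit each state separately. Compare mutants with littermates on engaged error weights, and report time spent disengaged separately.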